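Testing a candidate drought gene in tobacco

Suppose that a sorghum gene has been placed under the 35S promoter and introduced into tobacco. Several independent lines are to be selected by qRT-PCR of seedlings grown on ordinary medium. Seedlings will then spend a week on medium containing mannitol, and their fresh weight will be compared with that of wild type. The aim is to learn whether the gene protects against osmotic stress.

The initial screen shows only that the transcript is present before the challenge. In Arabidopsis Col-0, 35S-driven willow SmAP2-17 loses much of its transcript on 100 mM NaCl, which probably hides its protective effect. Tobacco on mannitol may behave differently, but the precedent is a reason to check. The essential step is to measure RNA under the stress used to judge growth.

1. Grow wild type and at least three independent lines with and without mannitol, using three biological replicates of each.
2. Harvest at the dose, seedling stage and timing of the growth assay.
3. Run qRT-PCR with reference genes that remain stable on mannitol. Calculate ΔCt = Ct(transgene) − mean Ct(references).
4. Calculate retention = 2^−(ΔCt on mannitol − ΔCt in control). A value near one indicates steady expression, whereas a two-cycle rise in ΔCt means that a quarter remains. Judge any decline against the variation among replicates.
5. Where some lines maintain expression, begin with those having the lowest ΔCt on mannitol, and interpret their growth normally.
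6. Where all lines decline, test an unrelated reporter with the same promoter and terminator. A falling reporter implicates those shared elements, while a steady one directs attention to the sorghum transcript.
7. With a steady reporter, search the transcript for sites complementary to tobacco's stress-induced microRNAs. Disrupt any such sites with synonymous changes, make new lines, and assay native, recoded and wild-type plants together on both media.

A microRNA is only one possible cause, and unrelated transgene silencing is another. Recoding is workable but has not been shown to outperform other remedies. Bear in mind that new lines can also differ in insertion site, seed batch and starting expression.

Report retention alongside fresh weight. Treat a lack of benefit as inconclusive when expression falls across lines, and judge the gene ineffective in this assay only when its transcript persists.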